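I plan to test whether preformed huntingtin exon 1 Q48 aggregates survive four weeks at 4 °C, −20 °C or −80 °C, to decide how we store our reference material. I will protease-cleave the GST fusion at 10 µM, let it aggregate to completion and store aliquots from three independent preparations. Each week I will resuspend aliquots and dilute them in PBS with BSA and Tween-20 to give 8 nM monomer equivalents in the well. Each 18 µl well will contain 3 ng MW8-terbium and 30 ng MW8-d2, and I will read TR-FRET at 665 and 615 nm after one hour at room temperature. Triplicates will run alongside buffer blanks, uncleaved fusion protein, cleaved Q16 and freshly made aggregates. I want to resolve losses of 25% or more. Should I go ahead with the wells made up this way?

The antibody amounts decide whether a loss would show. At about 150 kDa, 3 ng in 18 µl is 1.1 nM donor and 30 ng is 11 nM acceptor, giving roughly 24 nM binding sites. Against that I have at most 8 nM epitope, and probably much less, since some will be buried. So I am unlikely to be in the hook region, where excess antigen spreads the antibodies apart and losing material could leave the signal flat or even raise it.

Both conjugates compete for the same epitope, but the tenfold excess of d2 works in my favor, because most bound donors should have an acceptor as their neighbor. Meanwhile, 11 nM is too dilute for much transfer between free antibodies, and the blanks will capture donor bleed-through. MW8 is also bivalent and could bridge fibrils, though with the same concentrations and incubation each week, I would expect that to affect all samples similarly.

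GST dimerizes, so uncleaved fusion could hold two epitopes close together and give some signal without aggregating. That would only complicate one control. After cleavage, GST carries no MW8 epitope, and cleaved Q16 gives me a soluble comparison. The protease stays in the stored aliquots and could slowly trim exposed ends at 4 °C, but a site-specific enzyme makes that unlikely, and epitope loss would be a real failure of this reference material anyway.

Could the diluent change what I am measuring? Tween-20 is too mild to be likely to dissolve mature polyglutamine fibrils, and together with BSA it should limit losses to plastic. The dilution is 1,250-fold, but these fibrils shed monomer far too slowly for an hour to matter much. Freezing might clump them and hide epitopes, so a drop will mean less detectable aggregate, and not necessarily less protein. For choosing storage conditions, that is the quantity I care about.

All of this assumes there is a signal to lose, and I have only checked the top of the range. Where is the bottom? For MW8 paired with itself in TR-FRET, it lies near 40 nM monomer equivalents of recombinant aggregate, with a usable range of about a hundredfold above that. That comes from limited experimental measurements and doesn't follow from the antibody arithmetic. Epitope burial may contribute, though the cause is uncertain. At 8 nM, even fully intact material would probably look like buffer, and four weeks of readings would tell me nothing about storage.

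The wells need much more aggregate. I will aim for 500 nM by diluting the resuspended stock tenfold, then mixing 9 µl with 9 µl of antibody mix, still giving 3 ng donor and 30 ng acceptor per well. Because the limit can vary with labeling and reader, I will first run one twofold series from a few micromolar to about 20 nM against blanks, and check that both 500 and 375 nM fall in the proportional region.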